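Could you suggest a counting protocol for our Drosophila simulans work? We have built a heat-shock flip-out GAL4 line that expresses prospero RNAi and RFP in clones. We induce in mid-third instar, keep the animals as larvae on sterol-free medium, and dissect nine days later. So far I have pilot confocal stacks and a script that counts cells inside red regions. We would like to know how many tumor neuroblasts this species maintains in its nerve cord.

The most important change is to identify tumor cells without using RFP. In melanogaster larvae that cannot pupariate, late-induced prospero mutant neuroblasts turn quiescent-like within about a week. Many lose their GAL4-driven label but still contain Miranda, and your script would skip such cells. Whether your species and construct behave alike is uncertain, so measure it as follows.

1. Induce sparsely to keep tumors apart. Collect at three and nine days, along with uninduced controls matched for age and food.
2. Stain for Miranda, RFP, DNA and phospho-histone H3, first confirming that the Miranda antibody works in simulans. Image entire cords.
3. Search the Miranda channel with no red mask. Treat each contiguous three-dimensional group of supernumerary positive cells as one clone. Count all members, including those with nuclear Miranda, and record clusters per cord even if they have no red signal.
4. Exclude normal neuroblasts by their solitary, stereotyped positions in the controls. They also shrink and grow extensions with age, so appearance is unreliable. Give totals with and without doubtful cells.
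5. Calculate f = RFP-positive cluster neuroblasts / all cluster neuroblasts. A red-only count misses the proportion 1 − f. Measure f afresh for every time and condition.
6. Verify that controls lack clusters and that both counts agree in young, fully labelled clones. The cluster rule has not been confirmed by independent lineage tracing, and it cannot find clones without extra neuroblasts.
7. Compare the two days. Steady Miranda counts with falling f indicate label loss, while extensions and fewer mitoses support quiescence. If Miranda counts drop too, assay death and differentiation directly.

Report the Miranda count as your answer. Since your RNAi also depends on GAL4, stain some late cords for Prospero to see whether the knockdown persists in unlabelled cells.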